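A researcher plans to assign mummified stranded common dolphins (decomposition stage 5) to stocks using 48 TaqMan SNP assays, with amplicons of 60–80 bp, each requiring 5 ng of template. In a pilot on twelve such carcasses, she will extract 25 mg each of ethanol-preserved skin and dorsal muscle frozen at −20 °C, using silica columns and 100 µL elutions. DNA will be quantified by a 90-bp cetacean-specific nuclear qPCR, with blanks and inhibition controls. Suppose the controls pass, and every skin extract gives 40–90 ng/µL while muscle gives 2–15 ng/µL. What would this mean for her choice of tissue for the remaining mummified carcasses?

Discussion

Start with how much DNA the panel consumes. Forty-eight assays at 5 ng each require 240 ng per dolphin. A 100 µL skin extract contains 4,000 to 9,000 ng, enough for at least sixteen complete panels. Muscle supplies 200 to 1,500 ng, so its poorest extract falls short of one panel even before pipetting losses.

Next, consider whether those quantities represent usable template. Mummified tissue can contain abundant microbial DNA and fragments too short to amplify, which would inflate an absorbance or dye reading. Her measurement, however, counts only cetacean nuclear molecules that amplify across 90 bp. The SNP targets are also nuclear and are shorter, so they should be at least as well represented. The passing controls make inhibition and reagent contamination unlikely explanations for the difference.

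It may seem odd that exposed skin outperforms sheltered muscle, and surface DNA from another dolphin would also register in this qPCR. Yet skin on a mummifying carcass can dry early, arresting nucleases and bacteria while the interior stays moist and putrefies. Surface transfer could hardly deposit micrograms on all twelve samples, and a trace of foreign DNA would be swamped in the genotyping reactions.

Finally, tissue and storage are confounded, because the skin was in ethanol and the muscle was frozen. Equal masses may also contain different amounts of water. These differences would matter to a claim about which tissue intrinsically preserves DNA better, but she is choosing between the samples as they are actually stored, which is exactly what the pilot compares. Twelve successes cannot guarantee every remaining carcass, although one could yield a tenth as much as her worst skin sample and still cover the panel.

She should use ethanol-preserved skin for the remaining mummified carcasses, with the same extraction, and proceed to genotyping. The ranges do not overlap and the margin is large, so she can be very confident in that choice.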